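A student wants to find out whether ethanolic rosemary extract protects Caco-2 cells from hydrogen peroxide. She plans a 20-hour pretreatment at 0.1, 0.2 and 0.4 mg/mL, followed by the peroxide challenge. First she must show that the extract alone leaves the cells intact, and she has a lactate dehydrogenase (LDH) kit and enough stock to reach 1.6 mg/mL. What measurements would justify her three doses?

Most people would test 1.6 mg/mL and, if it passed, accept everything weaker. To see what that assumes, write the background-corrected signal at added dose c as:

S(c) = T × f(c) × a(c).

Here T is the full-lysis signal above vehicle, f is the fraction released, and a is the assay's relative response with extract present. A small S at the top clears lower doses only if a stays near 1 and f never falls as c rises. Some extract data do show a peak at intermediate doses, which is reason to check rosemary.

To obtain a, divide the signal from lysate plus each dilution by that from lysate plus vehicle. If extract lowers it, use dye exclusion. Otherwise, f = (treated − vehicle) / (lysis − vehicle).

Since f at one dose does not determine f at another, measure it in twofold steps from 0.025 to 1.6 mg/mL, for the full 20 hours, with equal ethanol and phenol red-free medium. Estimate precipitation separately from cell-free absorbance lost at 370 nm after a gentle 4-minute spin.

Ascend until f first exceeds 0.10, extending downward if it does so immediately. She should take only tested doses below that point into the peroxide experiment.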